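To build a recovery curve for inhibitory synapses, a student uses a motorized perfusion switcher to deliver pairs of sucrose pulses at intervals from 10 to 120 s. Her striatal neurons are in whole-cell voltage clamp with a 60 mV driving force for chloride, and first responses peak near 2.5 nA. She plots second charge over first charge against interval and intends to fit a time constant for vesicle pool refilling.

Question 1. What besides refilling could shape this curve?

Sucrose can increase access resistance, leaving less driving force for the second response. If that increase varies with interval, it can distort the time constant too. A chloride shift or lingering desensitization could also contribute.

Question 2. How much could the resistance matter?

With full refilling, the peak ratio is about 1/(1 + I × ΔR/V), where I is the first peak, ΔR the rise in uncompensated resistance and V the driving force. A hypothetical rise from 6 to 12 MΩ gives 0.80 here, with charge usually suffering less. Such doubling is plausible but not widely established, so she must check.

Question 3. What should she do?

She should give a 5 mV hyperpolarizing step about 100 ms ahead of every pulse and calculate resistance as step size over peak capacitive current. Using the uncompensated part, R, she can replace each current magnitude i with i/(1 − i × R/V), subtract the steady state, integrate and refit as a sensitivity check. The curve should be labeled relative recovery.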